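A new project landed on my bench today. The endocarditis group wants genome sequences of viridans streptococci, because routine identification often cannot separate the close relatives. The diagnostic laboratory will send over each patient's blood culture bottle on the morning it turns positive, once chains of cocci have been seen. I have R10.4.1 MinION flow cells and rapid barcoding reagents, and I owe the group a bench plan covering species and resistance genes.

I will extract the broth just as it arrives and leave the human DNA for the computer to remove. The streptococci have already multiplied in the bottle, so I expect only 30–40% of bases to be human. Calling that fraction h, the ceiling on any benefit from depletion is 1/(1−h), around 1.6-fold. Against that modest gain, depletion can give dilute, impure DNA that kills pores, and beads may not rescue it. I could lose a whole pool that way.

My plan is as follows.

1. I will withdraw 1–1.5 mL within about a day of the positive signal.
2. That goes directly into the QIAamp BiOstic Bacteremia protocol. I will keep the kit's own pelleting, bead beating and inhibitor removal, but add no earlier differential spin, selective lysis or wash. This choice matters most.
3. I will take a fluorometric concentration and both absorbance ratios, because A260/280 can look normal in unusable DNA.
4. Anything below 2.2 for A260/230 or 1.8 for A260/280 gets a 1.8× AMPure XP cleanup and another reading. Extracts that remain impure stay out, as they endanger their neighbours on the flow cell.
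5. I will barcode 200 ng of each and run about twelve together.
6. I will filter human reads afterwards, leaving adaptive sampling off because its slight head start disappears within hours.
7. For resistance genes, I will continue until streptococcal bases divided by genome size reaches 25. Phenotypic susceptibility tests still have to be done.

The purity thresholds are rules of thumb from a narrow evidence base, and contaminant carryover is only the suspected reason for pore loss. I will therefore start with a few bottles and negative controls, watch pore survival, measure h and check against routine culture. Only if human DNA limits coverage will I try depletion, using split samples on separate flow cells and judging by microbial bases per hour.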